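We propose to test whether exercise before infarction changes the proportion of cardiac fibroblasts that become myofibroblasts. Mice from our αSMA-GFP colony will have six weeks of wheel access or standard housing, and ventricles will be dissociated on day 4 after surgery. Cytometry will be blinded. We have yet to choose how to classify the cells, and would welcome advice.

Your endpoint is a proportion, so the classifier must catch nearly every qualifying cell. Those it overlooks are counted on the opposite side. Hearing researchers meet this with the Myo7a promoter, which stays off in some hair cells that plainly contain MYO7A protein.

The convenient choice here, GFP, would likewise undercount myofibroblasts, and could shrink any absolute difference between your groups.

At day 4, expect only one αSMA-positive cell in five to fluoresce, probably owing to reporter lag, even though close to 90% of fluorescent cells are correctly identified. Both figures pass 90% at day 10, but that addresses a later question. Please fix, permeabilize and count by αSMA antibody, excluding immune, endothelial and mural cells.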